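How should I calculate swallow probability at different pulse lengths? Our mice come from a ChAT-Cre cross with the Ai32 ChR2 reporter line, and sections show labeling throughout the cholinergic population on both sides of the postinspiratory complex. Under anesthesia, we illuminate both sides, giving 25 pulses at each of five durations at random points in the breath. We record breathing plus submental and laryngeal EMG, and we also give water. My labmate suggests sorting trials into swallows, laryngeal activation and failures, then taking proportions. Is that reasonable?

Start by defining a swallow from each mouse's own water trials, since every later call depends on that reference. You should see the submental signal peak before the laryngeal signal. Use this timing as your guide, and allow for smaller events with light. They may have only about half the submental amplitude and be roughly a third briefer.

Your labmate's scheme is right for these animals. It would fall short if a viral injection had left ChR2 in few cells, unevenly divided between sides. There are tentative indications that such partial recruitment produces a swallow lookalike, with both channels active, the larynx peaking first and the bursts lasting only while the light is on. Your mice inherit the opsin and express it throughout the population on both sides, so that cause is absent.

The rest is routine.

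1. Rectify and smooth both EMG channels identically, then measure peak times and burst durations for every pulse.
2. Call an event a swallow if it follows the water-trial order and continues beyond a short pulse. Within a mouse, these events should last about equally long at all five settings.
3. Call it laryngeal activation if the laryngeal channel dominates and the duration follows the light. A little accompanying submental activity is allowed.
4. Call it a failure if nothing is evoked, and set unclear trials aside for a second reader.
5. For each mouse and duration, divide the swallow count by 25, noting any unresolved trials. Average those proportions with the mouse as the unit.
6. Confirm that the five durations sampled similar parts of the breath. Swallows come most readily during inspiration and just after it, so a setting that happened to land mostly in late expiration would look less effective than it is.

You can then plot probability against pulse length and interpret it in the usual way.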